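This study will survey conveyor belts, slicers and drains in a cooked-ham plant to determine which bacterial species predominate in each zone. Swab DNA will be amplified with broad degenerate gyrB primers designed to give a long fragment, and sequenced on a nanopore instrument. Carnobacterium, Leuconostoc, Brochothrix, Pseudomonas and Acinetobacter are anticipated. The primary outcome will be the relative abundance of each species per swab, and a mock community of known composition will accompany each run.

Read assignment. All reads will be searched against gyrB and parE references, labelled by gene and species, before off-target filtering. Broad gyrB primers co-amplify the similar parE gene in Firmicutes, where it can make up most of a species' reads. Excluding it could reduce such species severalfold while sparing Pseudomonas and Acinetobacter.

Quantification. The extent of co-amplification with our long-fragment primers will be measured as parE / (gyrB + parE) for each species. If it is uniformly negligible, gyrB counts will be used. Otherwise, abundance will be a species' combined gyrB and parE reads, unhalved, divided by all reads of both genes in the swab.

Validation. Combined and gyrB-only profiles will each be compared with the mock, with no presumption that combining is more accurate. Agreement will be examined per species, as parE-rich taxa such as Brochothrix and Leuconostoc can remain under-represented. Taxa still deviating severalfold will be reported as unreliable. Shares and validation will be repeated after any change of primers or PCR conditions.

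Decision rule. Zones will be compared using combined counts unless these show poorer agreement with the mock.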